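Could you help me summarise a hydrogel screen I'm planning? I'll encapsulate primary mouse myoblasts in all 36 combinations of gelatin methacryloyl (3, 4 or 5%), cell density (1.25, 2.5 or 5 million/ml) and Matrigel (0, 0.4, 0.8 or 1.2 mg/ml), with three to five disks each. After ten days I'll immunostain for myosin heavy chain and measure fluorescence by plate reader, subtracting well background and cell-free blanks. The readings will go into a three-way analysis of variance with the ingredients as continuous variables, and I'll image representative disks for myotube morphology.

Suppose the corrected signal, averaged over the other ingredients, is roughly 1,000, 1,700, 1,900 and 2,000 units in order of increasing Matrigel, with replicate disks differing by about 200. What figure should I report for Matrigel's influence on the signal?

Let's start with what the reader sees, which is fluorescent antibody anywhere in the disk. Matrigel could add autofluorescence or bind secondary antibody, but that would also appear in cell-free gels. Provided our blanks match each formulation, no effect on cells should give roughly flat corrected readings. Unfused cells can also stain, so we need the images before calling this myotube formation.

Could a linear term hide the effect? With 27 to 45 disks per Matrigel level, differences between means have standard errors of roughly 50 units, so a 1,000-unit rise will be obvious. A straight line captures about 84% of the variation among the four means.

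The trouble is the slope itself, which is 800 units per mg/ml. It predicts 320 units for every step, whereas we see 700, 200 and 100. It therefore understates the first addition by more than half and overstates the last threefold.

We should report that Matrigel roughly doubles the signal, from 1,000 to 2,000 units at 1.2 mg/ml, with 70% of that gain reached at 0.4 mg/ml. Let's fit Matrigel as a categorical factor and give the four means with confidence intervals, checking interactions before applying that average to any particular formulation.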